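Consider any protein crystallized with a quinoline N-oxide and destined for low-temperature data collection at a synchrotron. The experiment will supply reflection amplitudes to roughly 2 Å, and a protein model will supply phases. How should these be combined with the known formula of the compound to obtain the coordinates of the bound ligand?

1. Observed amplitudes, Fo, arise from the crystal's actual contents. These can include an isomer whose oxygen sits on a ring carbon, roughly 2.5 Å from the expected position.
2. Refinement balances data against restraints but never changes connectivity. Good geometry therefore cannot identify the isomer.
3. Calculate amplitudes, Fc, and phases before placing ligand or site waters. The Fo − Fc map then approximates the missing density without presupposing any bonds.
4. The next inference assumes a correctly oriented ring, so exclude a flip using shape and substituents.
5. A bonded atom lies one bond length from its partner. Hence oxygen density about 1.30 Å from nitrogen supports the N-oxide, while density 1.2–1.4 Å from a neighboring carbon indicates migration. Absent density supports neither, leaving the supplied compound as an explicitly uncertain model.
6. One atom contributes little total scattering, so R-free cannot decide. Refine both candidates identically under their own restraints, and compare local difference peaks, oxygen B-factors and hydrogen-bond partners.

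No step depends on why the oxygen moved. Therefore place it from omit density, deposit the supported species, and document both the starting compound and the modeled one.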